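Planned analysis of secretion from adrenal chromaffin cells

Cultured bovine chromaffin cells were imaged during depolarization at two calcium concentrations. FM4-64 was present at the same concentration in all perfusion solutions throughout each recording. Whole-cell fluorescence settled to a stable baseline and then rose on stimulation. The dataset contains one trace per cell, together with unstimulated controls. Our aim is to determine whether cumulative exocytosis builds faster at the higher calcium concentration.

The usual first choice is to subtract background, express the increase relative to resting fluorescence, and compare initial slopes. That choice is appropriate here.

FM4-64 does give misleadingly low rates in destaining experiments when membrane is retrieved before the dye escapes. Perfusion alone may not prevent this, so those experiments warrant Advasep-7 or Captisol during the train. Evidence for that remedy varies among labs, and anyone using it should verify that faster-dissociating FM2-10 destains no faster.

In these recordings, dye was continuously supplied, and the signal comes from staining newly exposed material. Retrieved membrane keeps its label and remains in the whole-cell measurement, which is what makes the signal cumulative. Nothing depends on dye escaping, and a scavenger would only compete for the label.

We will therefore calculate (F − F₀)/F₀, where F₀ is the background-corrected baseline, and correct for drift using the unstimulated cells. We will compare early slopes between calcium concentrations, with cell preparations as replicates. Because granule contents can also stain, we will report relative secretion rather than absolute membrane area.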